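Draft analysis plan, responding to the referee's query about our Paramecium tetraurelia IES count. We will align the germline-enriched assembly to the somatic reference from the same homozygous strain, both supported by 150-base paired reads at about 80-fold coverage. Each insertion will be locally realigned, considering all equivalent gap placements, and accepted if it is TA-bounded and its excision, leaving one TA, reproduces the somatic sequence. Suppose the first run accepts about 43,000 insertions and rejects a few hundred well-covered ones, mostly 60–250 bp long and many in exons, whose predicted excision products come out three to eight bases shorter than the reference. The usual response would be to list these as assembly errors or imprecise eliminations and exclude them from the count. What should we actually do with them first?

A few hundred failures against 43,000 could pass for noise, but I should see whether the usual explanations fit. Assembly errors are possible, yet these loci are well covered, and I wouldn't expect errors to give such a narrow deficit. Allelic differences are unlikely in one homozygous strain. Imprecise elimination fits exons poorly, since it would often wreck the reading frame, and it should leave heterogeneous somatic junctions. A boundary sliding within a repeat can't explain it either, because equivalent placements give the same product and have already been considered.

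So I take the direction seriously. The soma retains a few bases that my predicted excision removes. An alternative TA near one end could do that, but then a single clean deletion would reproduce the reference, and realignment should have found it. The retained bases may instead come from inside the insertion. If two IESs flank a tiny somatic segment, an aligner could prefer one long gap with a small discrepancy to two gaps around a very short match. Excising the whole block would then lose that segment and one TA.

The lengths fit. The shortest common IESs are about 26 to 28 bp, so two plus a spacer would begin near 60 bp, as these do. Precise removal of both would also preserve the exon. My main doubt is that such short sequences can match by chance in AT-rich DNA, so a match alone is weak evidence.

I think closely spaced IES pairs are the likeliest explanation, though that remains an inference. Before excluding anything, I would rerun the rejects allowing two TA-bounded excisions, each of plausible IES length and each leaving one TA, and require the product to match the somatic sequence exactly. I would check that the new internal ends fit the TAYAGYNR end consensus better than splits in shuffled sequences do, and that raw somatic reads span the retained segment with both flanks. Each locus that passes should count as two IESs, with the remainder reported as unresolved.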